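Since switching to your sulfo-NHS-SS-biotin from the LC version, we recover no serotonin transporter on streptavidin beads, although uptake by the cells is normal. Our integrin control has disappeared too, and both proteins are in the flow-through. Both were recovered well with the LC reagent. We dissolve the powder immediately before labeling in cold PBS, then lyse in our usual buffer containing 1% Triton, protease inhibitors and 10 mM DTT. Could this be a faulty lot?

The likely cause is the 10 mM DTT in your lysis buffer, rather than the lot. Unlike the LC reagent, sulfo-NHS-SS-biotin has a disulfide in its spacer. DTT cleaves it, removing the biotin and leaving both proteins in the flow-through.

Please repeat with freshly labeled cells, omitting DTT, mercaptoethanol and TCEP from the lysis and wash buffers. Elute in sample buffer with 50 mM DTT for 30 minutes at 37°C, since boiling can aggregate the transporter. If you need DTT during lysis, return to the LC reagent.

To confirm, lyse duplicate labeled wells with and without DTT. If the integrin is missing even without it, send us the lot number so we can investigate.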